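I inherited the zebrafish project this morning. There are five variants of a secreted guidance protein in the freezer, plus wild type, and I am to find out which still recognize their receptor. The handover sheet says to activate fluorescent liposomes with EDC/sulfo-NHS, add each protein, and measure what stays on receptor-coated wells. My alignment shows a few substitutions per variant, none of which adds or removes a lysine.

What would a dark well tell me? It could mean lost recognition, but it could also mean that little protein attached, or that it attached face down. The alignment doesn't reassure me, because neighboring residues probably influence lysine reactivity and how a protein meets a negatively charged membrane. Adding more protein would not reliably fix either problem.

So I need all six tethered identically. I'll clone an Avi-tag onto the end farthest from the receptor site, label with BirA, clear out free biotin, and verify labeling by neutravidin gel shift. One batch of neutravidin liposomes will serve everything. I'll begin titrating near 1–4 nM protein with 1 µM lipid, then pick one molar loading that overshoots nobody's peak. Each protein gets blocker-only wells too.

If recloning is impossible, I can try two to five equivalents of NHS-biotin, though that is still random and may read weakly. The evidence for this artifact is narrow, and my proteins might escape it. Before calling any of them dead, I'll run it uncoupled on BLI.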